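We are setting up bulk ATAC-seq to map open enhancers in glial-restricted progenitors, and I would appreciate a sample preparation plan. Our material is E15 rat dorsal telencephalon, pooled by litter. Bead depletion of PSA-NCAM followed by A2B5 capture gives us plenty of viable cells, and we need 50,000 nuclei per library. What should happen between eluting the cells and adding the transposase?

First remove the postmitotic neurons, which outnumber progenitors in that eluate by three or four to one and would dominate your peaks. More bead rounds cannot distinguish them, but they attach and survive poorly in progenitor culture. Grow the eluate for about a week in serum-free DMEM/F12 containing N2-type supplements and 10 ng/mL bFGF, on fibronectin/laminin. Replate twice, discarding floating cells. Confirm the loss of βIII-tubulin+ cells on a spare coverslip, then prepare nuclei. Your map will represent cultured progenitors, whose chromatin may differ from that in the embryo.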